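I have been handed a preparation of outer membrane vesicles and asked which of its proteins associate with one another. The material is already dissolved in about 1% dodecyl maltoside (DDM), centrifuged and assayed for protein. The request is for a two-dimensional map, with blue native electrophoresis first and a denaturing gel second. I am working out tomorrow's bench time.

I could load it as it is, but clarity only tells me that the insoluble material has gone. The membrane lipid is still there in solution and may drag proteins into streaks. Without compact spots stacked above one another, I could overlook a major complex.

I will therefore allow time for a cold wash. After reserving an untreated sample, I will bring 200 µl to 2 ml with native sample buffer containing 0.5% DDM. Then I will take it back to 200 µl in a regenerated cellulose concentrator, starting at about 3,000 × g and mixing gently between brief spins. The cutoff should be 100 kDa, because DDM micelles are around 70 kDa and would build up over a finer membrane. Part of the sample will get a second wash with 0.1% DDM.

I will reassay the protein and add Coomassie G-250 at loading, to a quarter of the detergent concentration. Support for washing comes from just one species, so I will compare equal loads after zero, one and two washes and adopt the least handling that resolves well.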